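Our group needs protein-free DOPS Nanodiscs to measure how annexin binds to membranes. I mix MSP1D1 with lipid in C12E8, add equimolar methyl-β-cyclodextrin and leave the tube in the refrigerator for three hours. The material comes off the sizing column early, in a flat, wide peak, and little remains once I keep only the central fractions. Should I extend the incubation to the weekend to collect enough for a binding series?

Giving a fluid lipid more time in the cold is the usual choice, but fluidity does not ensure good assembly with cyclodextrin. Cold DOPS gives fewer, less uniform discs, which fits your early, flat peak. Detergent is probably captured before lipid exchange can catch up, so I would change the temperature rather than wait.

Make a fresh 100 µl mixture in glycerol-free buffer. About 33 lipids per MSP1D1 is a reference for DOPC, so treat it only as a starting point for DOPS. Count all the C12E8, including that in the lipid stock, using mM = 18.6 × percent (w/v).

Prewarm for 5 minutes at 30 °C, add equimolar cyclodextrin in one portion and mix immediately. Incubate for 10 minutes, or 15 when you move to millilitre volumes. Then centrifuge at 100,000 × g for 20 minutes at 4 °C and run the column cold without detergent.

Compare equal inputs by absorbance at 280 nm, since scaffold fluorescence depends on temperature and detergent. Look for a taller, narrower, later peak before scaling up.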